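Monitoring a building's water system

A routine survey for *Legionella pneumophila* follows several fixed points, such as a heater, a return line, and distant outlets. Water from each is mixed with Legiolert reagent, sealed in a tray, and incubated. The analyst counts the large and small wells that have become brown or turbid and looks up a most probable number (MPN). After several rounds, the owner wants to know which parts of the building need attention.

These counts are presumptive, because other bacteria can also darken or cloud a well. An organism established in one outlet can saturate its trays round after round, while the heater gives true positives. Blanks, positive controls, and dilutions cannot identify what grew.

Therefore, confirm wells from every tray before discarding it or reporting a concentration. Under BSL-2 containment, sample randomly chosen positive wells of both sizes and test them by species-specific PCR. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), which is 55% for five wells and 74% for ten. Report that tray's MPN with the number tested.

If any well fails, test the remaining positives and look up the MPN from the confirmed large and small counts, or declare the tray unquantifiable. Scaling by the confirmed fraction is invalid because MPN is nonlinear.

Collect about a liter per point so that the surplus can be concentrated for plating and qPCR. Full trays alongside negative plates and only occasional qPCR detections suggest interference.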